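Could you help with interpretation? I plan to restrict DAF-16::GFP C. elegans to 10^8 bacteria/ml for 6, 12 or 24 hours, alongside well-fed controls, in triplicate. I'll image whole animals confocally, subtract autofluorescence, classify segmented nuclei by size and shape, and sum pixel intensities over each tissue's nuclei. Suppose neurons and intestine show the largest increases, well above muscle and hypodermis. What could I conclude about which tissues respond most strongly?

It helps to unpack what goes into each sum, which is the number of nuclei multiplied by their average volume and their fluorescence per unit volume. Only the last term reflects how concentrated DAF-16 is.

An adult has about 300 neurons, 30 to 34 intestinal nuclei, 95 body-wall muscle nuclei and somewhere around 150 to 200 hypodermal nuclei. As rough estimates, a neuronal nucleus 2 to 3 µm across holds 10 µm³, a muscle nucleus 30 µm³, a hypodermal nucleus 50 µm³ and a polyploid intestinal nucleus 500 µm³. That gives totals near 3,000, 3,000, 9,000 and 16,000 µm³, respectively. An identical concentration rise would therefore make the intestine appear about five times as responsive as muscle, which could easily decide the ranking. Volume alone explains the neuronal lead less well, but the reporter's abundance also differs between tissues, and a cell with three times as much gains three times the signal for the same fractional import.

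Dividing by the fed control would cancel these factors if you measured the same nuclei in both conditions. However, if segmentation relies on GFP, nuclei become detectable only once they outshine their cytoplasm. Fed baselines may then approach zero, and the increase partly counts nuclei crossing a threshold. Crowded neuronal nuclei can also merge and be assigned to another tissue by size.

You could conclude that nuclei classified as neuronal and intestinal contribute most of the added nuclear fluorescence, but you could not yet say that those tissues respond most strongly. For that, measure mean nuclear intensity relative to adjacent cytoplasm in each cell, summarize by tissue within each worm, and compare with fed controls at each time. Use an independent red nuclear marker, ideally tissue-specific, so that dim nuclei count too. Neurons and intestine may still lead, but the sums cannot establish it.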